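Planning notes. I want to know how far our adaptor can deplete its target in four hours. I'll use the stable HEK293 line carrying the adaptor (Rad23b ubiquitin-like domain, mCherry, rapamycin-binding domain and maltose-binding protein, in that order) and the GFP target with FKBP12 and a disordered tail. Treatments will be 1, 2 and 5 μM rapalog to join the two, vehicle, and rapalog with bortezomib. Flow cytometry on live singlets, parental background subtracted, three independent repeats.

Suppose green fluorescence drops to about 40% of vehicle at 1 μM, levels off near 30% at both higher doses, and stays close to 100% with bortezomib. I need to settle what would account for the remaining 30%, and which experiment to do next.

The similar results at 2 and 5 μM suggest that rapalog has stopped being limiting, but a plateau across doses does not show that depletion has stopped over time. A net half-time of roughly 2.3 hours leaves 30% at four hours with no resistant protein at all. Continued synthesis adds to that remainder, though probably modestly: the bortezomib sample staying near 100%, without much accumulation, suggests that basal proteasomal turnover and replacement are fairly slow.

You might wonder whether mCherry, sitting between the adaptor's binding domains, hampers delivery or stresses the cells. It could affect the rate, but it is part of the adaptor you want to characterise and is present in every treatment. It is monomeric and generally well tolerated, and a 70% loss blocked by bortezomib shows that the construct works. Its spillover into the green channel should be far too small to explain 30%. I would not rebuild the adaptor on that account.

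A protected fraction is the other possibility, either in cells with too little adaptor or as fluorescent GFP left by incomplete digestion. It would have to hold nearly a third of the starting signal to explain everything, which should be obvious as a bright, mCherry-low population or a strong smaller band on a GFP blot. Nothing so far requires either.

Your adaptor would therefore remove about 70% in four hours, and the remainder is most likely target not yet processed at the adaptor's maximum rate, plus some newly made protein. Next, run a time course at 2 μM, sampling at 0, 1, 2, 4, 6 and 8 hours, with and without cycloheximide and with matched vehicle wells. Plot green against mCherry and keep lysates. I expect the signal to keep falling after four hours, and to fall further with cycloheximide. A floor that persists without synthesis would be the reason to pursue a protected pool.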